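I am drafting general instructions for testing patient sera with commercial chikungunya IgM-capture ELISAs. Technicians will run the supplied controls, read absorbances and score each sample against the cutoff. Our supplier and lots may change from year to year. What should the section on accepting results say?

It should demand evidence that the run can detect real patient IgM. The original Abcam kit's controls, which are presumably biotinylated IgM, produce signal with no antigen or detection antibody present. A lot with weak detection antibody can meet its validity criteria and still score essentially all true positives as negative.

Make the central rule that every run includes a chikungunya IgM-positive serum confirmed independently of the kit. Without a positive reading from it, technicians must hold all negatives and repeat them on another lot or assay.

Next, require an entry check for any new kit, lot or component, because that serum can pass in an assay that misses more than half of positives. You might use 8 to 10 characterized sera, covering weak through strong positives and a negative.

When changing supplier, also test the controls and a confirmed weak positive three ways: complete, minus antigen and minus detection antibody. Controls that stay colored while the serum goes blank do not monitor the missing reagent.

Then write: "Report negatives only when the entry check, kit controls and independent serum have all passed."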